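Many processes have a best intensity, and convention may lie well above it. A mass spectrometer breaks peptides by collision so that their fragments can be measured. On one instrument, certain short peptides give most signal at about half the customary energy, probably because harder collisions destroy the fragments. A search close to the usual value misses the peak entirely.

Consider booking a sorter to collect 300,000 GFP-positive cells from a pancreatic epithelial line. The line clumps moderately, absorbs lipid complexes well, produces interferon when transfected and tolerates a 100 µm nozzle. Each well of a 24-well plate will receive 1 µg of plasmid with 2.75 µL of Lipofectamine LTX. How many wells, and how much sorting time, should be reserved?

Both estimates inherit a conventional setting. DNA dose stands where collision energy stood, and expressing cells replace fragment signal. Only the pattern is shared: any loss here would probably come from antiviral defences. If it occurs, the booking will be needlessly large.

In PC-3 cells, which also answer lipofection with interferon, dropping from 1 to 0.1 µg gives over half as many positives again. Whether the pancreatic line benefits needs testing, and a slight reduction could miss the effect. Before booking, try 1, 0.5, 0.25, 0.1 and 0.05 µg, leaving lipid unchanged and omitting carrier. Multiply viable count by positive fraction, divide 300,000 by the best yield per well, and allow for sorting losses. Reserve time for the total cells in those wells.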